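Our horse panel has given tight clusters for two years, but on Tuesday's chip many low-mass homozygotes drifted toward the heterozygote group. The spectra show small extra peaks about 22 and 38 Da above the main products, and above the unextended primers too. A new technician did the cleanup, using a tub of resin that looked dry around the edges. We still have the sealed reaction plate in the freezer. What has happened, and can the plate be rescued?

Those are sodium (+22 Da) and potassium (+38 Da) adducts from incomplete desalting, and the plate can very probably be rescued. Their presence on unextended primers confirms salt. Adducts of the lighter allele land near a heavier allele 24 or 40 Da away, making homozygotes look partly heterozygous. Dried resin is the likeliest culprit, followed by underfilled dimples or too little mixing.

1. Thaw and spin the plate, then check volumes and resin pellets. Top up low wells with fresh 18 megohm water.

2. Add fresh resin from a good tub, normally 6 mg per well for 384 format or 15 mg for 96. If wells are crowded, transfer the liquid to a new plate first.

3. Seal and rotate for 30 minutes, checking that the resin actually tumbles.

4. Spin at about 3,200 g for five minutes and spot onto a fresh chip.

5. Check that the satellites have shrunk and controls cluster normally, then replace all of Tuesday's calls, including any already reported.

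If adducts persist, suspect the water or the dispenser's wash solutions, replace them and respot. Repeat from PCR only if the signal is too weak afterwards.

Discard the old tub and go through the next cleanup with the technician. Recapping the resin straight away is the habit to teach.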